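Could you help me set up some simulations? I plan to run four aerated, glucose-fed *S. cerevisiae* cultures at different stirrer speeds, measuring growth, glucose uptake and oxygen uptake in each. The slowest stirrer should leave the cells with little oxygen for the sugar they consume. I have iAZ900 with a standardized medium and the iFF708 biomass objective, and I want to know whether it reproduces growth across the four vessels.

Most people would enter both uptakes, then raise ATP maintenance if growth came out high. But iAZ900 overshoots at high glucose-to-oxygen ratios because of a high-flux loop through mitochondrial aspartate transport, and changing maintenance leaves that route open.

Find the reaction equivalent to r_1117 in Yeast 6 and 7, and set its bounds to (0, 0), sparing the aspartate-glutamate exchanger. Then constrain glucose and oxygen to each vessel's measurements and maximize growth. This gives good correlation with measured growth. Run all four vessels that way before you consider touching maintenance.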